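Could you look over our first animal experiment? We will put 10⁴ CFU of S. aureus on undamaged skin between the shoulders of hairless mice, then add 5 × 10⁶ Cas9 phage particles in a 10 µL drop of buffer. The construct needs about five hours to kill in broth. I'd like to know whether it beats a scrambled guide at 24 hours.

Plan around keeping those bacteria moist for at least five hours. Your drop will evaporate in something like 15 minutes, which may permit adsorption but probably stalls production of Cas9 and guide RNA. A good construct could then appear useless. Blend each dose, including the scrambled control, into roughly 40 µL of sterile hydrogel without antimicrobials, and coat the whole site. Time how long it remains wet in a pilot, adding gel to every group if it falls short. This advice rests on little direct evidence, so also test both phages in buffer.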